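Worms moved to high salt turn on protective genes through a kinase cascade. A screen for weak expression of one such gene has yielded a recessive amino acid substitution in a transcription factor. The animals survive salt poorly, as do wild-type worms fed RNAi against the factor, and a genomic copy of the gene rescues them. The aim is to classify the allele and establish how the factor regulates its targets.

Deplete the factor in the mutant, and deduce its normal role from nulls on both ordinary and salty plates. This follows from how the observations can arise.

Suppose survival requires induced expression, and the factor represses until the kinase converts it into an activator. Let B be basal expression, with resting signaling already relieving repression. The model predicts:

| Protein | Ordinary plates | High salt | Salt survival |
|---|---|---|---|
| Normal | B | Above B | Good |
| Absent | Near B | Near B | Reduced |
| Stuck repressing | Below B | Below B | Reduced further |

Both defects impair survival. If normal protein outcompetes stuck protein, both are also recessive and rescuable. The existing observations therefore cannot separate them.

Removing stuck protein, however, turns the third row into the second, whereas removing inactive protein changes nothing. So compare verified RNAi with empty vector in mutant and wild type. Rising expression in the mutant reveals a harmful activity, although survival should recover only toward the null level.

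The second row shows why nulls need both conditions: the positive role appears only on salt. Repression appears when signaling is absent, so test whether deleting the factor restores basal expression in a kinase null.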